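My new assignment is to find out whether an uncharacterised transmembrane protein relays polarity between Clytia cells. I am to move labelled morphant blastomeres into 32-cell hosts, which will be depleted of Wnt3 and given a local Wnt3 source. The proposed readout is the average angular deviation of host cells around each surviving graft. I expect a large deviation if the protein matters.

A large deviation won't settle this. Something like a third of grafts will heal into protruding rosettes, which act as aboral poles whether or not my protein is depleted. I need extra embryos, and control donors treated identically apart from the candidate morpholino.

Shape has to be scored first. I'll keep the embryos uncompressed, reslice their cortical actin stacks, and compare the grafts with ungrafted epithelium. I'll log protrusions, rosettes and elongated border cells by treatment, then remove protruding grafts from the analysis.

One average would also hide the pattern. I'll compute atan2(Δy, Δx) from apical centroid minus basal body, call offsets under 1 µm unpolarised, and take separate oral, lateral and aboral circular means for each embryo.

Rosettes give inward polarity that is continuous across the border. Strabismus and Flamingo knockdowns break that continuity and reverse just the aboral neighbours, though not near the source. My protein may behave differently, but a negative result there would tell me nothing. I'll judge it on flush grafts well away from the source, against equally placed flush controls.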